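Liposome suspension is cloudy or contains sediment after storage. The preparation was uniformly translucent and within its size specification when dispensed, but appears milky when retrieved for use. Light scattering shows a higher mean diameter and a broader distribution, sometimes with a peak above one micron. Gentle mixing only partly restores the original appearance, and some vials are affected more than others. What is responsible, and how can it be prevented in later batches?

The liposomes have most likely aggregated and partly fused. Aggregates may redisperse with mixing, whereas fused vesicles remain large. Variation between vials points first to uneven storage temperature, especially accidental freezing against a refrigerator wall or cooling pack. Compare affected vials with their positions and temperature records. Store at 2 to 8°C away from cold surfaces, or, if freezing is intended, include about 10% sucrose, minimize salt and thaw only once.

If vials that never froze are affected, suspect insufficient repulsion between vesicles. Including 5 to 10 mol% charged lipid or about 5 mol% PEG lipid usually helps, as does reducing salt and excluding divalent cations.

Lipid hydrolysis becomes more likely after long or warm storage. Look for falling pH or lysolipid, and buffer near pH 6.5. Microbial growth and precipitated drug can also cloud individual vials, and call for aseptic filtration and filling or a lower drug load, respectively. Microscopy is the quickest way to distinguish lipid clumps, crystals and organisms.

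Discard affected vials, since filtering changes the dose. For the next batch, compare size and encapsulation in refrigerated, frozen and room temperature samples over several weeks. If none holds, prepare smaller fresh batches or lyophilize with sucrose.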